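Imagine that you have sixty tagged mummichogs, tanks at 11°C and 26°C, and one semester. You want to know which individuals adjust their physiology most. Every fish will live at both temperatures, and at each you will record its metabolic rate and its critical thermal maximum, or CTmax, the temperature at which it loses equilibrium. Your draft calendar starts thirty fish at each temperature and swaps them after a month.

Start all sixty in the cold, measure them, and then give them about four weeks warm. Keep some extra fish at constant temperature to reveal the effects of time and retesting.

Why give up that tidy swap? A killifish that has been warmed and tested can still tolerate about a degree more heat after a month in the cold, and its metabolism runs low. Cold leaves no comparable known trace on warm readings. Your warm starters therefore look less plastic in CTmax and more plastic in metabolism. With no opposite error to cancel this one, averaging merely halves it.

If you must use both orders, spend your spare weeks on the warm-to-cold leg. Try six to eight, and look for a plateau in spare fish with the same history, using fresh individuals each time. Always measure metabolism before CTmax, and minimize warm trials ahead of cold readings.

Then fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`. Log the metabolic rates, and include tanks if replicated. Leave out period, which duplicates the interaction, and add individual slopes only with replicate readings.

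Now comes the essential comparison. Estimate the gap between orders at each temperature, with confidence intervals. If it appears only in the cold, take your mean temperature effect from the first period. Score individuals as warm minus cold for CTmax and log2(warm/cold) for mass-corrected metabolism, compare them within orders, and check that your conclusions hold in both.

Model the two temperatures' variances separately if they differ. When cold readings vary more, they dominate the score, so a correlation between the two proves no trade-off.

The evidence comes from one species, time effects remain possible, and these precautions are untested. The cause could be slow acclimation, hardening from the warm trial, or both. Let some warm starters skip that trial to find out.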